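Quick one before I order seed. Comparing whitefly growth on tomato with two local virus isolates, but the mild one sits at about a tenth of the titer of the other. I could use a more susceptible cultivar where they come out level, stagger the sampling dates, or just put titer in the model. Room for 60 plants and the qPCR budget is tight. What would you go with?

I'd order the more susceptible cultivar, provided you've seen the titers come out level under your conditions. It's the only one of the three options that compares the isolates at similar titer, plant age and time since infection. Staggering swaps the titer difference for a difference in infection stage. And with a tenfold gap, the titers will probably overlap too little for a model to separate titer from isolate.

Use 20 plants each for mock, mild and severe, split across two runs if time allows and randomized in blocks. Inoculate at two to four true leaves, and add whiteflies about three weeks later. Clip-cage around ten females on a leaf of the same position for 24 to 48 hours, remove them, and follow 20 to 30 offspring per plant for development time, survival and adult size. Score size by sex, since females are larger, and treat the plant as the replicate.

To save on qPCR, freeze a leaflet next to the caged one from every plant at a single time point, then run eight plants per isolate to check the match. The rest can stay at -80°C unless those look uneven. Confirm infection in the others with ordinary PCR, RT-PCR or a tissue blot, as appropriate, because escapes are easily mistaken for mild infections. Score symptoms too, as the mild isolate may be less mild in this host. A host that levels titers might also change why insects grow well or poorly, though that's uncertain for whiteflies on tomato. If you later want to carry a mechanism back to your original cultivar, compare feeding on both first.

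If your real question is what these isolates do to whiteflies in the local crop, keep the original cultivar and sample on one date without adjusting for titer, since low accumulation is part of the mild isolate's effect. If you need both answers, or the level titers are only an expectation, order both cultivars and run ten plants per combination, accepting that you'll detect only fairly large differences.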